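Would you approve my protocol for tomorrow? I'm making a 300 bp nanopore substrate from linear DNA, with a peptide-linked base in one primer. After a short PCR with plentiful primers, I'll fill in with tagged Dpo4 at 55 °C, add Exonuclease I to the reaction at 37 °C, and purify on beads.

I'd change one thing. You leave the old reaction intact during the new one, and material that keeps reacting can pass beyond the reach of your treatment. Protein droplets do something comparable, becoming harder to dissolve as they age. Your primers could likewise become indigestible, contaminating a substrate you believe clean.

Untagged Dpo4 remains active at 37 °C, where it can extend briefly paired primers into dimers that Exonuclease I leaves alone. Assume that yours might too. Column-purify immediately after fill-in to remove polymerase and dNTPs, because brief heating won't inactivate Dpo4. Add ThermoPol buffer to 1X, digest, and compare samples from before and after on a gel for new short bands. Add exonuclease directly only if SYBR Gold staining of a denaturing gel shows no primers after PCR.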